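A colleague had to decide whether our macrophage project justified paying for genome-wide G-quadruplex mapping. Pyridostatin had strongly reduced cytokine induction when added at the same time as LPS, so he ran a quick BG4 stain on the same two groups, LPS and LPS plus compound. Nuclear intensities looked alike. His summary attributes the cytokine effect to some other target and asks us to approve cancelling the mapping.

These slides cannot justify cancellation. Concurrent LPS can remove pyridostatin's BG4 increase while leaving cytokine suppression intact, so an active ligand could give exactly this picture. That behavior is documented in only one line, but it is easily checked. He should repeat the stain, adding compound-only and vehicle-only wells with unchanged cells, dose and timing. If compound-only mean nuclear intensity divided by vehicle-only intensity exceeds one in three independent runs, stabilization is supported, although its role in cytokine suppression remains unproven. We should decide about mapping after that comparison.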